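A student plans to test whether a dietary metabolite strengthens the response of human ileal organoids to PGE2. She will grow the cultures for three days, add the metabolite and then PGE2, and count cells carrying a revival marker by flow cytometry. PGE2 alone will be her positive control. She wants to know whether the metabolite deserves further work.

**Would a working control justify rejecting the metabolite?**

No. In mouse small intestinal organoids, PGE2 induces Sca1+ cells on Day 1 and Day 3, yet melatonin enhances that induction only with the earlier pretreatment.

**Do human cultures share this timing?**

That isn't established, so she needs to compare ages herself.

**What should she do?**

She should split one passage for Day 1 and Day 3 pretreatment, with equal exposures and age-matched vehicle, metabolite-only and PGE2-only controls. If the combination exceeds the summed separate effects at either age, she should keep the metabolite.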